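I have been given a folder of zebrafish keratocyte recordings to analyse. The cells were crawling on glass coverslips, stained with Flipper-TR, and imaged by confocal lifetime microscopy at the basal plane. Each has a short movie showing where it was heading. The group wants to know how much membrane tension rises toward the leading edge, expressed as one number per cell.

I shouldn't subtract interior from edge. On glass, the outer 1–2 µm reads high even where cells retract, probably because the section catches unadhered membrane, which reads about 0.25 ns above adhered membrane. That rivals the whole gradient.

Protrusion shows as a roughly linear decline over 10 µm or more. I'll therefore drop the first 2–3 µm, fit lifetime against distance from the front edge out to 10–12 µm, and report the slope. The rear, treated identically, should be nearly flat. Thin lamellipodia may mix both membranes farther in, so this remains approximate.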